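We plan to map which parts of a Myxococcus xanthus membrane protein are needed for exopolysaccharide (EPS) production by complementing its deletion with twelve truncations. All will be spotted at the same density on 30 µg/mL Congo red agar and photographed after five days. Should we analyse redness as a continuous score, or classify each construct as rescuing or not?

Uneven inocula would be the usual worry, but you are matching densities. My concern is that the cells must multiply in the detection reagent, and aids to measurement can suppress what is being measured. Anaesthetising zebrafish embryos during warming, for example, abolishes one heat shock reporter's response, probably by preventing muscle activity.

Your dye could similarly suppress growth, leaving less to stain. Either analysis might then map the regions needed for dye resistance and credit them to EPS.

Routine Congo red concentrations can inhibit envelope mutants with normal EPS, and complementation reverses that as well. This is known from one mutant, so test yours. Compare triplicate colony counts with and without dye for the parent, deletion and constructs. Stain separately with calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL. Since plate stains are qualitative, use categories, and assign them only where growth is comparable and the stains agree.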